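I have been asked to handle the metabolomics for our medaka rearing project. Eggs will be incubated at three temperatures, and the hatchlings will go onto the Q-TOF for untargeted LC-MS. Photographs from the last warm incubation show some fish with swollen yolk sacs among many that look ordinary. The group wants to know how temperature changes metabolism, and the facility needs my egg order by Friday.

The order depends on how many fish go in a tube. I was about to write thirty, but that would blend swollen and ordinary hatchlings into a profile that might describe neither. It might not buy coverage either. On a sensitive Q-TOF, a single zebrafish larva of 96–120 hours can give as many quality-filtered features as ten.

Labs have had mixed results with that, and medaka are another species, so I need a pilot. I will freeze-dry tubes of one, two and ten hatchlings, bead-mill each in 500 µL of 80% isopropanol, centrifuge and inject. I will count features only after filtering against blanks and for dilution response and repeatability. I should also check the metabolites we care about, since equal counts can conceal different lists.

Unless singles clearly lose something, each replicate will be one hatchling, scored before freezing, with 8–12 per temperature covering both appearances. Only spare controls get pooled, as a technical reference diluted to one fish equivalent. Then I can see whether warmth shifts every fish or mainly the swollen ones.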